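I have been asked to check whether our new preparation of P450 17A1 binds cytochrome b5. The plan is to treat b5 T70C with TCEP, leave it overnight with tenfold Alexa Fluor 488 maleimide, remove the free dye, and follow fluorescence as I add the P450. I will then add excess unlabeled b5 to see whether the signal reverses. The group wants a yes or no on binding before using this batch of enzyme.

This recipe makes me pause. T70C is mainly a disulfide dimer that survives TCEP, and a night with that much maleimide puts dye on lysines and the amino terminus. If I were going to turn the signal into a distance, or say which face of b5 touches the enzyme, I would be in trouble. I would need DTT reduction, desalting, a nonreducing gel, a short reaction and a peptide map.

But what will I actually claim? Only that this P450 binds b5. Cytochrome b5 with dye on its amino groups still reports that interaction, and unlabeled b5 reverses the signal. The reversal is the evidence I need, since it shows that the ordinary protein competes with my probe. Nothing in that argument changes if the dye sits on a lysine, so mapping could not alter my answer.

In my notes I will call the material fluorescently labeled b5, without assigning a residue. I will set up the overnight reaction tonight, clear out the free dye tomorrow, and run the titration and competition as planned.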